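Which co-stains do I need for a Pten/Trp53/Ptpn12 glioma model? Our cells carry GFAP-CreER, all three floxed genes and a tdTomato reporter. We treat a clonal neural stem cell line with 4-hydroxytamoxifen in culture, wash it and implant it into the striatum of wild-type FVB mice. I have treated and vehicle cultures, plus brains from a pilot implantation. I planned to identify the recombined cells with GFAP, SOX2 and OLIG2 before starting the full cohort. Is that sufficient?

Your hosts are wild type, so the driver and floxed alleles exist only in the neural clone you implant. That makes your panel appropriate.

Extra mapping is needed when the whole mouse carries GFAP-CreER and receives tamoxifen. The driver can then recombine in a small fraction of skin endothelial cells, enough for nearly universal angiosarcoma with your three genes, even though Pten/Trp53 deletion gives no skin vascular lesions. Although that is known from just one line, it justifies CD31 staining and a deliberate vessel search in such animals. Your hosts' endothelium has neither Cre nor anything to excise, and a clonal neural line brings no donor vessels with it. You can proceed in the ordinary way.

1. Measure the tomato-positive fraction in treated and vehicle cultures. This gives induction efficiency and background recombination.
2. Test each of the three loci by PCR for recombined and intact alleles. Reporter activation does not guarantee that every target has been deleted.
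3. Stain both cultures for GFAP, SOX2 and OLIG2, with controls lacking primary antibody, to record the cells' state before implantation.
4. Section the pilot brains through and beyond the injection site. Find the tomato-positive cells and score your markers in confocal images, using the opposite hemisphere as a staining reference.
5. Report each marker as a fraction of tomato-positive cells. Sample the graft's center and edge in several sections, and treat each mouse as one replicate.
6. Start the cohort with your normal monitoring of weight, general condition and neurological signs, under the approved humane endpoints.
7. At necropsy, confirm glioma by histology and confirm graft origin by tomato expression or PCR for the recombined alleles.

There is no need to add a skin survey or count thousands of endothelial cells for this design.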